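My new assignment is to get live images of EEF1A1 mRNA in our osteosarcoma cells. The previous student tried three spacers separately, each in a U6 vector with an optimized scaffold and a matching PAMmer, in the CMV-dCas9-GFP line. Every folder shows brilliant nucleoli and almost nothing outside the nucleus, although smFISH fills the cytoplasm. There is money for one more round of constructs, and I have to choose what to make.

Three spacers failing identically points me toward something they share. Nucleoli are where dCas9 goes without a guide, so I suspect that a single U6 promoter cannot keep pace with CMV. A better scaffold does not guarantee enough guide, and a fourth spacer would probably meet the same shortage.

The money goes on repeating one existing spacer in three-copy and six-copy plasmids. Every repeat needs the whole unit, from U6 promoter through terminator. Unique Gibson linkers and recombination-deficient bacteria should let me build and maintain them, though I will count the repeats afterward. I also want dCas9 under Tet-On control, with just enough doxycycline to see nuclei.

I will include the PAMmer and a transfection marker, wait a day, and score around 100 marked cells for each construct. With background removed, cytoplasmic intensity over nuclear intensity should climb from one copy to six while the nucleoli fade. That trend is my test, since shortage is only an inference from localization. Non-targeting plasmids of matching copy number and smFISH overlap will address specificity.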